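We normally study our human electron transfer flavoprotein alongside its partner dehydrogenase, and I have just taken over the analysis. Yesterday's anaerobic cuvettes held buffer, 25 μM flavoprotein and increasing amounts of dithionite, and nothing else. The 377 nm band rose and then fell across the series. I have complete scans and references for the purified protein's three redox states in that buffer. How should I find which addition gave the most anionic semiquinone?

These spectra arise as oxidized flavin gains one electron to become semiquinone, then another to become the more weakly absorbing hydroquinone. A bound partner can dim the radical's band while increasing its yield, which would call for a mixing control and calibrated electron paramagnetic resonance. Yesterday's cuvettes contained no partner, so your references apply. Fit each scan as a nonnegative sum of the three reference spectra, omitting short wavelengths where excess dithionite absorbs. Divide semiquinone by total flavin, and pick the addition with the largest fraction.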